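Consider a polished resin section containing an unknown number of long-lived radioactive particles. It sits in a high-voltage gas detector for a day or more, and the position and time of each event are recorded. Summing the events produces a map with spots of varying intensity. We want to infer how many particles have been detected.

Counting spots above background assumes that only decay produces them, but dust and surface air pockets do too, probably through charging and discharge. Pockets matter mainly above about 100 µm thickness. They travel with the section, and spectra do not reliably expose them.

A better test follows from decay itself. A source's rate is proportional to exp(−λt), where λ is its decay constant. For a long half-life, this is effectively constant. Discharges have no such constraint: pockets tend to build over 4–10 hours and plateau, whereas dust and electronic artifacts tend to subside. Summing discards this distinction.

Therefore, divide each spot's N events among k equal time bins, with k near 25, retaining the start of the run. A constant source gives Poisson counts n whose mean and variance are both estimated by m = N/k. Scaling each squared deviation by that variance gives

χ² = Σ(n − m)²/m.

Estimating m leaves k − 1 degrees of freedom. Merge bins until m exceeds five so that the chi-square approximation holds.

An improbably large value rejects steadiness, and the plotted shape suggests why. Count the steady spots, leaving those too sparse to reveal a trend unresolved.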